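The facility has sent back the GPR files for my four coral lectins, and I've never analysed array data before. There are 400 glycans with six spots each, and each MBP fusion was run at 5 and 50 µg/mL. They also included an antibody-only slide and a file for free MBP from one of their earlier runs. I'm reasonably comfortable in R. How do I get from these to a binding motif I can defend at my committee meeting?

I would rank the glycans for each lectin, remove anything the controls explain, and define the motif by comparing binders with their closest non-binding relatives.

Look at the scan images first for smears and misaligned grids. Read the files with limma's read.maimages, using source = "genepix.median" and green.only = TRUE, specifying the columns if your channel isn't 532 nm. Subtract local background and drop spots flagged bad, but keep those marked "not found", which are usually real negatives. Take the median of the six replicates, and flag saturation near 65,535 and bright glycans with CVs above about 30%. Avoid quantile normalisation, because different lectins should have different distributions.

As a starting rule, call a hit when it exceeds the median of the negative spots by five MADs at 50 µg/mL and remains detectable at 5 µg/mL. Treat those appearing only at 50 as weaker candidates, and distrust those appearing only at 5. Check that your conclusions survive halving or doubling the cutoff.

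Set aside glycans that are comparably bright on the antibody-only slide. Use the old MBP file as a warning list without subtracting it, since the print batch and gain may differ. MBP itself binds maltose and related alpha-glucans, so suspect those hits, especially if all four lectins share them. Even 10 mM maltose in the buffer can leave tag signals on maltotriose and longer maltodextrins. If those hits matter, request a repeat with maltotriose, which binds MBP more tightly, using 10 mM during binding and trying 1 mM in the washes. Include a matched MBP control to check that the block works. Maltotriose could also inhibit a true glucan-binding lectin, so testing that specificity means changing or removing the tag.

Next, annotate the glycans by terminal residue, linkage, branching, fucosylation, sialylation and sulfation, and see which features separate binders from non-binders. MotifFinder or GLAD provides a useful cross-check. Your strongest evidence will be pairs with the same linker where one structural change abolishes binding.

For each lectin, show a ranked plot at both concentrations, a few such pairs, and how many glycans containing the motif failed to bind. The six spots are technical replicates and intensity isn't affinity, so present the motif as proposed until you have confirmed it by sugar competition with a fresh protein preparation.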